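A caveola is a membrane pit about 100 nanometres wide, and it often sits beside another pit coated with clathrin. Even in super-resolution images, protein on the clathrin rim can seem caveolar. Microscopists therefore label clathrin and ask whether the association survives away from it.

Chemists studying the brain pigment neuromelanin find that it barely dissolves, so loosely associated compounds loom large in its solution spectrum. They re-extract the pellet and distrust peaks that vanish. In both fields, proximity passes for membership.

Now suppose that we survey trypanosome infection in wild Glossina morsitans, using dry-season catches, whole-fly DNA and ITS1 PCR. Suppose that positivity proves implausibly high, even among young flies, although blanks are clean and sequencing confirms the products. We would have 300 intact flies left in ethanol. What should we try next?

Once again, our measurement lumps the thing we want with its surroundings, which can only add signal. The neighbour this time is the blood meal. Parasites that were simply swallowed have perfectly authentic sequences, so we would count uninfected flies as infected.

We can't rinse out a gut as we would a pellet, but we can look away from it. Ingested DNA reportedly persists for up to eight days in abdomens and just 24 hours in heads, though the evidence is preliminary. So take each remaining head, proboscis attached, with a fresh blade, and extract that alone. Screen it for T. vivax, T. congolense, Sodalis and also T. brucei, which heads yield far more often than dissection would lead you to expect.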